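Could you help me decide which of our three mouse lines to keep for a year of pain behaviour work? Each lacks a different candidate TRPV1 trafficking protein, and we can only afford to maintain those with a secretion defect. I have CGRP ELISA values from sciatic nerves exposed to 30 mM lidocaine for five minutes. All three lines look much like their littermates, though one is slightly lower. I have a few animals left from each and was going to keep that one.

The CGRP in your tubes comes from two sources. One requires TRPA1 and TRPV1 and dominates at 10 mM lidocaine. The other emerges at 30 mM, needs neither channel and draws partly on stored calcium. Since wild-type output also drops at 30 mM, even nerves missing both channels can look normal. Your ranking therefore cannot justify closing any line.

Spend all the remaining nerves on 10 mM, with littermate controls. Use gassed synthetic interstitial fluid containing 1.5 mM calcium at pH 7.4 and 32°C. After a 30-minute wash, collect two buffer fractions, one lidocaine fraction and a recovery fraction, each lasting five minutes. Expose each nerve only once. Take stimulated CGRP minus the preceding baseline, and test each line against its controls with Mann–Whitney.

Choose your lines from those differences. Complete TRPV1 failure should cost roughly nine tenths of the response, and a partial trafficking defect should cost less. Losing TRPA1 looks much the same, so confirm separately which channel is affected before designing the behaviour work around TRPV1.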